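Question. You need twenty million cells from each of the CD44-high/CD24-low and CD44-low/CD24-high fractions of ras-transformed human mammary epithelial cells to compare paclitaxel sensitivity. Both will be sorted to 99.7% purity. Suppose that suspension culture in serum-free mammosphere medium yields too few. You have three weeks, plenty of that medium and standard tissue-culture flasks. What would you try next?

Model answer. Sort contamination is the usual concern, but 99.7% purity leaves little to improve. The riskier step would be moving a selective medium into a new culture format. A condition can enrich one cell type by killing the others, without being able to hold the survivors in that state.

Mammosphere medium enriches in suspension largely because non-stem cells die. In ordinary flasks, it can let stem-like cells produce epithelial CD44-low/CD24-high cells within two weeks, while the sorted non-stem fraction dies. Paclitaxel would then be tested on a mixture with no comparator.

I would instead grow both attached in DMEM:F12 (1:1) with 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone, where both can keep their phenotypes for about a month. The reason is unknown and laboratories report mixed results, so I would check CD44 and CD24 against parental cells weekly and on the day of dosing.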